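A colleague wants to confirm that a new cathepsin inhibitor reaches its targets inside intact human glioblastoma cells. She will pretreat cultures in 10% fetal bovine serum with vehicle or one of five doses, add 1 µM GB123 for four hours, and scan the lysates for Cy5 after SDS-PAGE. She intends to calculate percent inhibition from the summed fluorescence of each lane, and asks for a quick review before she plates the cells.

Calculate inhibition from the cathepsin B and L bands individually, and drop the lane sums. In these cultures GB123 also produces a strong band near 66 kDa, apparently serum albumin, which survives SDS-PAGE. The warhead-free analog GB125 labels it strongly too, so including it counts background as active enzyme and can distort the inhibition curve. Run GB125-labeled cells alongside, and exclude any band that is strong with both probes. For each cathepsin band, well below 66 kDa, report percent inhibition as 100 × (1 − treated intensity / vehicle intensity) at equal protein loading.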